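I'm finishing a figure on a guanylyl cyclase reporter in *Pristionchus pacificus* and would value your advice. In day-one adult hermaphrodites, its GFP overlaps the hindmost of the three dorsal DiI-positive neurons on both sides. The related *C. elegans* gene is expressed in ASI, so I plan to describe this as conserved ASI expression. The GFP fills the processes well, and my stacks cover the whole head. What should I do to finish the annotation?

Trace the green axon before claiming conservation, because your cell is probably ADL. Dye uptake differs between these species despite their matching patterns: the *C. elegans* trio is ASK, ADL, ASI, while yours is most likely ADF, ASK, ADL.

If the axon misses the amphid commissure and forks dorsally and ventrally upon entering the nerve ring laterally, label it ADL, even with a single cilium. Working forward, label ASK and then, provisionally, ADF, which should show two cilia rising from a bulb. Show the axon in your figure, since it justifies the names.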